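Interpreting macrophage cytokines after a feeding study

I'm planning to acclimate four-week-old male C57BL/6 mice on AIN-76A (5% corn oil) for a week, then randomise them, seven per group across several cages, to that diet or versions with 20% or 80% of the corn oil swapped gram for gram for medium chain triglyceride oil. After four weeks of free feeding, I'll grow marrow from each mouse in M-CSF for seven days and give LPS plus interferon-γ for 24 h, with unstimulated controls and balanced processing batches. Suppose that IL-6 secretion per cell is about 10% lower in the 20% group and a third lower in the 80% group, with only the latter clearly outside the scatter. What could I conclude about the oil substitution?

Marrow precursors divide repeatedly during seven days in M-CSF, building their membranes from the same medium whatever the mouse ate. Dietary lipid is largely diluted out, so a difference that survives culture points to a lasting change in the precursors or their composition.

Could that simply reflect fewer calories from a gram-for-gram swap? MCT supplies roughly 8.3 kcal/g against 9 for corn oil. Your largest substitution replaces 4 g per 100 g of diet, removing about 3 kcal from roughly 380. That is under 1%, which freely fed mice can easily make up, and is far too little to explain a one-third fall in IL-6.

With randomised mice, several cages and balanced batches, you could conclude that replacing 80% of the corn oil with MCT for four weeks lowers IL-6 secretion by marrow-derived macrophages by about a third under LPS plus interferon-γ stimulation. The 10% fall at the lower substitution fits a graded response but does not establish an effect at that level. Report both estimates with confidence intervals.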